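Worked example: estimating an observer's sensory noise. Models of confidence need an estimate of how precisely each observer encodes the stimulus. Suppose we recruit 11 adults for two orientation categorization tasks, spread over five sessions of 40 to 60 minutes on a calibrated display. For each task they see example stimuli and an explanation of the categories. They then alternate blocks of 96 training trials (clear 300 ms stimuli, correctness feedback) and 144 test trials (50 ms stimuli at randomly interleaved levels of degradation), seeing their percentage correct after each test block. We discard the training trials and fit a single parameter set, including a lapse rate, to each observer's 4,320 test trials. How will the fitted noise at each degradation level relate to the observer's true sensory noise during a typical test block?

The fitted noise should be a good approximation to the observer's noise in a typical test block, rising with degradation as the true noise does.

Each level contributes hundreds of trials, so sampling error is modest. Interleaving gives all levels the same mix of alert and tired moments, and the lapse rate absorbs occasional guesses that would otherwise inflate the estimates. The clearer, longer training stimuli do not enter the fit.

We might wonder whether one parameter set can describe five sessions, since observers may improve with practice. To mislead us, the change would have to be so large that the pooled value represented hardly any block. Suppose, for illustration, that noise fell steadily from 6° to 4°, a substantial improvement. The pooled estimate would be roughly 5°, almost exactly the value in a middle block. Instruction and repeated training also help keep the category boundaries stable, and test blocks offer no trial-by-trial feedback to chase.

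We can therefore use the fitted values as each observer's typical noise when modelling confidence.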